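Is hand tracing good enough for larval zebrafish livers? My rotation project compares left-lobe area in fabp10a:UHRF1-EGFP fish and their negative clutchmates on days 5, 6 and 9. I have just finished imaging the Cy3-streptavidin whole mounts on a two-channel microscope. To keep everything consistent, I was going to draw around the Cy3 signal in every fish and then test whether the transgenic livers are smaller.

Draw around EGFP in transgenics and Cy3 in clutchmates, provided the labels agree on day 5. UHRF1 livers lose streptavidin staining by day 7 while normal livers keep it, so even perfect Cy3 tracing exaggerates shrinkage.

To check, trace day 5 transgenics independently in both channels and calculate exp(mean ln(EGFP area / Cy3 area)). Its confidence interval should sit close to one relative to your expected effect, with no size dependence. Failing that, use an independent reporter in both groups. Later agreement is unproven, so confirm several day 9 outlines anatomically.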